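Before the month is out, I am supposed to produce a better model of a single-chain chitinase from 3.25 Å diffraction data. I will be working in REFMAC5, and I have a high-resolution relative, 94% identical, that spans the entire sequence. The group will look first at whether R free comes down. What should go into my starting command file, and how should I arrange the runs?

My habit would be to keep riding hydrogens and tune the weight, but in REFMAC5 both usually raise R free for single-chain proteins worse than 3 Å. Hydrogens cost about half a percentage point despite adding no parameters, and manual weights do slightly worse than automatic ones. Homologue restraints followed by jelly-body refinement win more often than both together. So I will set `MAKE HYDROGEN NO`, keep automatic weighting, and run 40 cycles with ProSMART restraints from the relative. Then I will run 20 separate cycles with `RIDG DIST SIGM 0.01` and no external restraints.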